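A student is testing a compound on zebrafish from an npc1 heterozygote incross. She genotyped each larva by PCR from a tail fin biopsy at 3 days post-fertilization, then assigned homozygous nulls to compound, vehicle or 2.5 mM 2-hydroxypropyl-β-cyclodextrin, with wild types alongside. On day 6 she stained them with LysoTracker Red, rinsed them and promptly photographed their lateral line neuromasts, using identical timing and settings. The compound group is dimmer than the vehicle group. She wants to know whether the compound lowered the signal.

**1. When can a dim larva be mistaken for a rescued mutant?**

This happens when mutants are picked by brightness just after staining at day 3. They are then only slightly brighter than their siblings, which outnumber them three to one, so siblings slip in and later look cured. Anyone selecting by dye should leave the larvae in dye-free water for about two hours and keep those whose olfactory placodes remain bright.

**2. Could that explain her result?**

It could not, because PCR established each genotype before treatment. Fluorescence played no part in forming the groups, and she has no reason to repeat the work with a two-hour washout.

**3. How should she analyze the photographs?**

She should subtract background, average the neuromasts within each larva and compare compound with vehicle, allowing for shared wells. Vehicle mutants should be brighter than wild types, and cyclodextrin should bring them near normal. If those controls behave and her difference exceeds chance variation, the compound lowered the signal. Neuromasts touch the water directly, so benefit to internal organs needs separate evidence.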